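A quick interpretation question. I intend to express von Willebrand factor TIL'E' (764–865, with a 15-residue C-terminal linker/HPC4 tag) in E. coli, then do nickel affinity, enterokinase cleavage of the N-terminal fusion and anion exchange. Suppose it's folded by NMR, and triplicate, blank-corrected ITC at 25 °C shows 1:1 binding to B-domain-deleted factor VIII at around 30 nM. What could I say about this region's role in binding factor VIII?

ITC watches two purified proteins bind in solution, so it tells you what this construct can do without the rest of von Willebrand factor. The NMR says you have a folded fragment, and 1:1 saturation says it forms a defined complex. A Kd of 30 nM corresponds to about −10.3 kcal/mol at 25 °C.

Enterokinase removes the N-terminal fusion but leaves the HPC4 tag, so could that be contributing? It's a short, probably flexible tail at the end of E', where the chain would normally continue into D3, and away from the main binding surface on TIL'. To change your interpretation, it would have to supply much of the binding energy, and there's no reason to expect that of this epitope. Even a threefold effect on Kd would be only about 0.65 kcal/mol. If it obstructed binding, the untagged fragment would bind more tightly still. I wouldn't remake the protein over it.

You could say that TIL'E' folds independently and is sufficient for high-affinity, 1:1 binding to factor VIII, making it a major part of the binding site. Intact von Willebrand factor binds at roughly 0.2 to 0.5 nM, around a hundred times tighter, although that comparison crosses assay formats. So this region on its own provides most of the binding free energy, with the remainder plausibly coming from neighbouring D3. Report the 30 nM with the construct boundaries and tag described in your methods.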